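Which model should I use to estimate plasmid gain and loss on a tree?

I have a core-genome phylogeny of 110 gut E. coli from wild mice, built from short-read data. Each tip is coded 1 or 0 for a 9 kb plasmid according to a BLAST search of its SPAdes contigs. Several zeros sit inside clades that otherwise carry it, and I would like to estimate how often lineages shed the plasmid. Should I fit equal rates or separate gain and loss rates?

Best answer: Verify the zeros before fitting either model. SPAdes sometimes omits a well-sequenced plasmid entirely, from the final graph as well as the contigs. Each false zero inside a carrier clade can look like an independent evolutionary loss, so even a handful could dominate your estimate.

For every zero, align the trimmed reads to that isolate's assembly plus the plasmid. Divide covered plasmid bases by plasmid length, and median plasmid depth by median chromosomal depth. Established cutoffs are lacking, so derive yours from confirmed positive and negative isolates. Recode a tip as 1 when coverage is nearly complete and depth resembles a carrier's. Matches restricted to mobile elements do not qualify.

Seek confirmation with plasmidSPAdes, although failure there proves nothing. Test weak signals by PCR on the sequenced DNA, coding them as unknown meanwhile. Keep a 0 only where sufficiently deep reads lack plasmid-specific coverage.

Now fit both models and compare them by AIC, acknowledging that the remaining zeros could include losses during culture, extraction or library preparation.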